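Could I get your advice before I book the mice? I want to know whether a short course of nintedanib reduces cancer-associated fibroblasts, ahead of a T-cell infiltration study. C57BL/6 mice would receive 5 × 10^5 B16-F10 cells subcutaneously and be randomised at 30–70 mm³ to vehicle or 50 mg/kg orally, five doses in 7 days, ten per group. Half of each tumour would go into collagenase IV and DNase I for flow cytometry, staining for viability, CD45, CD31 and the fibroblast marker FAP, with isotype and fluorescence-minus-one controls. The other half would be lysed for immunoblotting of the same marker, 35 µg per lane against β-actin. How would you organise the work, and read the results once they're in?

My first thought is whether the FAP signal would really come from fibroblasts, since melanoma cells also fall in the CD45-negative, CD31-negative gate. They greatly outnumber fibroblasts, so expression on even a few percent could matter. However, B16-F10 cells are generally FAP-negative or very low, with the marker mainly on host stroma, so I doubt they would dominate. Isotype controls won't settle this, but cultured B16-F10 cells in one tube and one lane make a cheap check, alongside a FAP-positive control.

I also wonder about scarcity, because these tumours have little stroma. At a rough 1% of live cells, 200,000 live events would still give 2,000 positives, which is ample. The blot may be faint, so I'd make flow the primary readout. Since nintedanib can also slow tumour growth and change the other populations, I'd want counts per milligram as well as percentages.

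I'd book the mice. I'd enrol each as its tumour reaches 30–70 mm³, keep the dosing days fixed, and harvest about a day after the last dose, watching for vehicle tumours reaching humane limits early. I'd split each tumour through its centre, weigh the halves, snap-freeze one and digest the other for a fixed time, adding counting beads. Then I'd gate live, single, CD45-negative, CD31-negative, FAP-positive cells. Given that nintedanib inhibits PDGF and FGF receptors, I expect fewer of these cells and a weaker FAP band relative to actin. If both fall, I'd conclude that treatment reduces FAP-positive fibroblasts and proceed to the T-cell study. Dimmer staining with unchanged counts would suggest reduced activation, while a fall in the blot alone would be inconclusive.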